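In mouse embryos carrying T-CreERT2 and the Ai14 reporter, an early tamoxifen dose labels heart muscle from late-departing progenitors about three times more completely than muscle from early-departing ones. Tamoxifen activates Cre, permanently marking cells that express the driver gene T in the primitive streak. Ventricular progenitors leave the streak first, yet dosing at embryonic day 6 plus 8 hours (E6+8h) labels about a third of ventricular muscle and most atrial and outflow tract muscle. Assuming that early dosing selects early cells would therefore reverse their order.

T and Cre levels are lower when ventricular progenitors leave. This is the likely explanation, although later progenitors may instead accumulate label by spending longer in the streak with active drug. Tamoxifen stays active for at least a day. Dosing a day before T switches on gives sparse label, and whether it spares later cells isn't established.

To check your protocol, give your planned early dose to two or three litters and vehicle to one. Measure the labelled fraction of early- and late-derived tissues once both have formed, at E12.5 for the heart. If vehicle gives label, address that leakiness first. If only early tissue is labelled, keep the protocol. If late tissue is labelled too, change it according to your goal.

To order cohorts, gavage separate mothers at E6+8h, E6+21h, E7, E7+7h and E7+11h, and see which tissues lose label first. Use 0.08 mg per unit body weight, presumably per gram. Dosing at E7+7h largely spares the ventricles. Dosing at E7+11h spares them entirely but cuts average atrial and outflow coverage to a fifth or less. This series never labels the early cohort alone. A workable timing method is to mate for two hours and call that E0. Stage parallel litters by morphology at dosing time, expecting several stages at each age.

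To label ventricular but not atrial muscle, induce Foxa2-CreERT2 with the same dose at E6+21h. Expect roughly a tenth of ventricular muscle to be labelled, and none in some hearts. Endoderm, epicardium and outflow tract are also labelled, even though outflow progenitors lack Foxa2 when they leave. Any selective driver must also be off in the unwanted cohort's ancestors while drug is active.

Whether this bias extends to other tissues, T lines, drivers such as Mesp1, lower doses or 4-hydroxytamoxifen isn't established, so run the check in those cases.

A single dose remains appropriate for labelling only the late cohort after earlier cells have switched the driver off, or, with a vehicle control, for showing that a lineage contributes at all. When you need to know which cohort came first, use the delayed-dose series.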